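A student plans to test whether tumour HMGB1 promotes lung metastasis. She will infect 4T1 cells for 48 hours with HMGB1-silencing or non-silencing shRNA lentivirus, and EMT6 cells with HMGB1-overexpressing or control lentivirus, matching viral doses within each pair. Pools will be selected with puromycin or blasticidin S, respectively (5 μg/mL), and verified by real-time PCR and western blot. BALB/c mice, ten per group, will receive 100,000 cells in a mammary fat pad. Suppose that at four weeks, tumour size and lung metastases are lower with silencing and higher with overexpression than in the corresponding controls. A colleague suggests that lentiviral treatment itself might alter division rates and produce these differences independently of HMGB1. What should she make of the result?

Your colleague's suggestion is worth weighing, because transduction and antibiotic selection can stress cells and change their growth. However, each of your comparisons is between cells given matched viral doses and the same selection, so those effects fall on both sides. Using pools also averages over insertion sites and avoids the quirks of single clones. To explain your result, a viral effect would have to differ within each pair, slowing the silenced 4T1 cells while accelerating the overexpressing EMT6 cells. An shRNA off-target effect could contribute to the first, but could not explain the second.

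Stable lentiviral lines are often used in culture or in immunodeficient mice, where foreign vector proteins matter little. Your BALB/c mice have intact immunity and could respond to resistance markers or reporters. Again, though, each control carries the same marker as its partner. The difference between puromycin and blasticidin would matter only if you compared across the pairs. Both lines are syngeneic to BALB/c, so the host is appropriate.

The more substantial limit is that larger primary tumours generally seed more metastases. Since size and lung burden move together here, faster growth could account for some or all of the metastatic difference. That would still be an effect of HMGB1, but it limits what you can say about mechanism. Your manipulations also change both nuclear and released HMGB1.

You should take the result as good evidence that tumour HMGB1 promotes tumour growth and lung metastatic burden in these models. Lentiviral treatment itself is already controlled for and is an unlikely explanation. If you want to claim an effect on spread independent of growth, compare lungs at matched primary tumour sizes. Attributing the effect specifically to secreted HMGB1 would need extracellular neutralization, but neither experiment is required for the conclusion you set out to test.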